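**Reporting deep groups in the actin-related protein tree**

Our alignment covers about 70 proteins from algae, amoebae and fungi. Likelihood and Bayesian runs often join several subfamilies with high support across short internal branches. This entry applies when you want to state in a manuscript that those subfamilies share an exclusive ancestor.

Dropping long branches is insufficient, because moderately fast lineages can still cluster and strand slow ones together.

1. Compare each sequence's composition with the mean by chi-square. This addresses compositional bias only.
2. Count unique substitutions in columns where at most two sequences differ, accepting two only if clearly independent. This measures divergence without our tree.
3. Add 100 random sequences of matching length and average composition individually, running parsimony with 20 random addition orders. Their attachments, including stems, reveal divergent branches.
4. Remove whatever attracts at least 5%, and repeat for about four rounds, because extremes mask moderate divergence. The cutoff is heuristic, so compare ranks when few taxa remain.
5. Repeat both measures with each remaining subfamily's slowest member, since relatives conceal each other's changes. Count single substitutions only, keep a few outsiders to define conserved columns, and compare reestimated terminals with internodes.
6. Map binding functions, because shared constraints also group sequences.
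7. If low divergence or function predicts membership, report the group as indistinguishable from artifact. Seek shared introns or indels, since slow lineages may still be relatives.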